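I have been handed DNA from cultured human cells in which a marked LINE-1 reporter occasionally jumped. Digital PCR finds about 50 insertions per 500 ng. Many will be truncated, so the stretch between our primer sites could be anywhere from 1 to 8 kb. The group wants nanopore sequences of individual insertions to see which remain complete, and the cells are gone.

Compounding guessed efficiencies would tell me to separate sizes, but that exaggerates short-product takeover when PCR is split into purified rounds. I'd waste scarce molecules.

I'll pre-amplify for six cycles and attach unique molecular identifiers in two, cleaning after each step. Then come four ten-cycle LongAmp rounds with ten-minute extensions at 65°C. Between rounds I'll clean with 1.0× beads, elute in 30 µl, and move 10 µl into fresh mix.

I expect enough library material, including full-length bands. This target is untested, so I'll check lengths against limiting dilution and fractionate only if long insertions are missing.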